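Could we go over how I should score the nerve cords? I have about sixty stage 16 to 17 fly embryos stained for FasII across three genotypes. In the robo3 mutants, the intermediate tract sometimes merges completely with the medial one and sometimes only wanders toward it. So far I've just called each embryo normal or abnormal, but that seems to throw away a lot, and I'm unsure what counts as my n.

Score each hemisegment, but keep the embryo as your n, since segments within an animal aren't independent.

1. Blind the files and use the same segments throughout, say A1 to A7, with stages balanced across genotypes.
2. Using z-stacks, since projections can fake fusion, call each intermediate tract normal, shifted (displaced medially but distinct) or fused. Choose reference images first.
3. Calculate each embryo's percentage of shifted and fused hemisegments, excluding unscorable ones.
4. Plot one point per embryo and compare percentage affected using Kruskal-Wallis with Dunn's tests. To test severity, use an ordinal mixed model with embryo as a random effect.

Report both embryo and hemisegment counts. About twenty embryos per genotype is usually plenty for a strong phenotype.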